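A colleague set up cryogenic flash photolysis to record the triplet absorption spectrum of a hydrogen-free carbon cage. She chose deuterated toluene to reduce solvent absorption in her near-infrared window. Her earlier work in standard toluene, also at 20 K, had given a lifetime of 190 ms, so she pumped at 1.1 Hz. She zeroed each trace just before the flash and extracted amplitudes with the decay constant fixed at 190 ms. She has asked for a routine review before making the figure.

The fixed lifetime needs to be replaced with one measured in the present solvent. A triplet's decay rate is the sum of molecular and matrix contributions, and here that sum is only about 5 s⁻¹. A rigid cage has few efficient ways of losing energy, so the glass can compete even though the cage carries no hydrogen. Taking away about 1 s⁻¹ through solvent deuteration would noticeably prolong the signal.

That would affect the spectrum in two ways. Forcing too fast a decay through the traces biases their amplitudes. In addition, triplets left from the preceding flash absorb during the interval being treated as zero.

I recommend the following repairs.

1. Adopt a temporary lifetime of about 250 to 270 ms, which is 1.3 to 1.4 times the earlier one. The basis for this range is narrow, so use it only to set up.

2. Choose an acceptable leftover fraction r and apply f ≤ 1/[τ ln(1/r)]. For 1% at 270 ms, the ceiling is 0.8 Hz. The present setting would leave about 3%.

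3. Pump at 0.4 Hz and follow a strong triplet band for 2 s, so that more than five expected lifetimes are covered. Let the lifetime vary in the fit, and treat any early transient separately. The tail gives the thermalized lifetime if spin–lattice relaxation is much faster than population decay.

4. Recalculate the pump rate from the fit. Repeat at half that rate, and accept the setting only if both the lifetime and the absorbance change per flash agree.

5. Collect and fit the spectrum again, naming the deuterated matrix and temperature in the caption. Any phosphorescence cross-check should use those same conditions.

She should not claim an isotope effect from the old and new runs alone, since residual oxygen and freezing quality could differ. That claim requires matched preparations, compared through Δk = 1/τ_H − 1/τ_D.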